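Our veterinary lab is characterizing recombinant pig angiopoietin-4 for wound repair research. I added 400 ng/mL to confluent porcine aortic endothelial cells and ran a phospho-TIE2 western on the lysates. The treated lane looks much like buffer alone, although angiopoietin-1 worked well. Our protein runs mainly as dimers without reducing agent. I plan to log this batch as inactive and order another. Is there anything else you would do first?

I would look at the cell borders before discarding it. A mostly dimeric angiopoietin may switch on TIE2 only in small junctional spots, which barely register once the whole monolayer is lysed. Your positive control shows only that the western detects strong activation.

Grow confluent coverslips and treat them for an hour with several doses around your present one. Alongside, run buffer, angiopoietin-1 and angiopoietin-2, which recruits receptor with little activation. Fix, stain for total TIE2, phospho-TIE2 (Tyr992) and nuclei, and image at fixed, unsaturated settings. With the phospho channel hidden, trace several hundred randomly chosen contacts per condition.

The deciding number is phospho-TIE2 divided by total TIE2 inside each trace, after subtracting background from both. If it reliably exceeds buffer over three or more independent experiments, log the batch as a weak, junction-localized agonist.

Support for this readout comes from a few ligands in human cells overexpressing TIE2. In your pig cells, check that angiopoietin-1 raises the ratio and that TIE2 knockdown removes the staining.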